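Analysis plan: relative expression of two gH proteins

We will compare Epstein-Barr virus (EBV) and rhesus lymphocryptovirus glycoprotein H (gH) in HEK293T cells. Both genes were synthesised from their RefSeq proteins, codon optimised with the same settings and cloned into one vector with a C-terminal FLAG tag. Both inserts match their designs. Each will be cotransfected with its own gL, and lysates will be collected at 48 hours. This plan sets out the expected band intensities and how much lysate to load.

We expect the present rhesus construct to give a much weaker band than EBV gH, and we will rebuild it before fixing the loading. The original rhesus RefSeq genome carries a probable assembly error near gH codon 614. Three extra bases add one residue and alter several others, removing a cysteine and introducing a proline. The reading frame survives, but expression is severely impaired. Matched vectors cannot offset this, and our insert checks show only that synthesis copied the reference.

The work will proceed in this order.

1. We will trace each RefSeq record to its source submission, and count the two as one piece of evidence.
2. We will obtain an independent sequence for each gene, using the long-read sequence of the same strain for rhesus gH. Where none is available, we will sequence the gene from source DNA.
3. We will align both versions with several homologues and examine every differing residue. We will set no identity threshold, since a damaging local error can leave over 99% identity.
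4. We will flag mismatches clustered beside gaps, lost conserved cysteines and new prolines, then inspect the native DNA for a frame that shifts and recovers.
5. We will build the version supported by both independent reads and conservation.
6. We will express original rhesus, corrected rhesus and EBV gH in parallel, with the same vector and tag and the appropriate gL. We will load equal total protein in a dilution series and normalise unsaturated FLAG signals to a total protein stain.

Recovery after changing only the disputed segment will attribute the deficit to that segment. Otherwise, we will examine transfection, gL expression, solubility and real species differences.

The evidence concerns one gene and supplies no fold change, so we will measure the ratio ourselves. Misfolding through a lost disulfide remains untested, and we will not assume that corrected rhesus gH equals EBV gH.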